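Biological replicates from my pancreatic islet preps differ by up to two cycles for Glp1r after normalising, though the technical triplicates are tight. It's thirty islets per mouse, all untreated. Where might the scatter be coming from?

My best bet is variation in the islet preps, particularly exocrine carryover and RNA quality. Tight triplicates only vouch for the qPCR itself, and fourfold is more than I'd expect between matched, untreated mice.

Start by plotting the raw Glp1r and reference Cqs by mouse and isolation day, to see which gene is moving and whether it follows the batch. Then consider these, in order:

1. Exocrine carryover adds reference RNA but little Glp1r. Acinar cells are so rich in RNA that a few fragments matter. Run Cpa1 or Prss2 on your existing cDNA, and if it's highest where Glp1r is lowest, hand-pick two or three times through fresh medium.

2. Degradation or low yield may be affecting some samples. Look for late reference Cqs and check integrity on a Bioanalyzer Pico chip, since NanoDrop is unreliable at these concentrations. Lyse straight after picking in RLT with beta-mercaptoethanol, use a micro kit with a DNA-removal column or DNase, and reverse transcribe equal amounts together. Include no-RT controls for Glp1r and the reference, since even a kit's DNase step can leave DNA that adds to the signal.

3. Isolation stress can shift expression, and is likely if samples group by day or processing order. Standardise the collagenase lot, digestion time and time to lysis. Overnight recovery in RPMI with 10% serum and 11 mM glucose also sheds acinar tissue, though culture itself changes expression, so treat every prep alike.

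4. Your reference may be unstable, especially if it's Gapdh or Actb alone. Try the geometric mean of two or three, such as Ppia, Tbp and Hprt, and see whether the spread shrinks.

5. Thirty islets is a small sample, and their size and beta cell content vary. If Glp1r tightens up against Nkx6-1 or Pdx1, composition is a likely contributor. Pick 80 to 100 with a similar size mix next time.

If the scatter survives all that, process two separate pools from each of three or four mice matched for age and sex. If the pairs agree but the mice differ, the variation lies in the animal or its isolation, and you'll need more mice per group.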